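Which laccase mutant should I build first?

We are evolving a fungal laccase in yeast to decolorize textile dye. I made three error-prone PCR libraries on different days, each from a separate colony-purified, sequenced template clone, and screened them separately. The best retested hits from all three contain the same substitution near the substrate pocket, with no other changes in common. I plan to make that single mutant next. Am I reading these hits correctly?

You are. A shared mutation is suspect when the hits come from one library, because a hidden template variant may have spread through it before any screening. In that case, you would sequence about four unscreened clones to see what was already common. Your libraries, however, were built independently from separate purified clones, so they had no common mixed template or bottleneck. Repeated selection is the best explanation. Go ahead and introduce the substitution into your verified parent, then measure decolorization beside that parent in fresh transformants.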